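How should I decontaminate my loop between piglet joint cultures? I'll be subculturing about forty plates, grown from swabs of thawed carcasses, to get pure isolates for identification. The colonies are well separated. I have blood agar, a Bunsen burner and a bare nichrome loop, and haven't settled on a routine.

Picking up two organisms at once is the common fear, but well-separated colonies make that unlikely.

The thing to examine is whether heat applied for seconds can reach everywhere that a microbe might sit. Where a surface offers cool shelter, survivors pass into the next sample. That is probably why flamed piglet skin, with its hair and folds, still contaminates joint swabs, and why it gets alcohol first.

Such shelter requires part of the object to stay below a lethal temperature. Your loop is thin, bare metal, which heats right through and can be taken to red heat. That incinerates anything on it, and you can see when it has happened.

So use the flame alone, in the ordinary way. Draw the wire in gradually to avoid spatter, and heat its whole length until it glows. Let it cool without touching anything, pick one colony, streak, and flame again.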